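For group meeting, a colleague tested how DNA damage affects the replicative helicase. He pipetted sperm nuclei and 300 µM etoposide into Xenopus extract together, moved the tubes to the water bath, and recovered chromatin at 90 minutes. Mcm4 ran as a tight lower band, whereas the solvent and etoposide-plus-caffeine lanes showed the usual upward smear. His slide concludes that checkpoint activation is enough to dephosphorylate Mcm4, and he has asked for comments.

The Mcm4 smear reflects a balance between Cdc7 and the phosphatase PP1, and Cdc7 normally wins comfortably. A checkpoint can therefore recruit PP1 without visibly changing the band. A collapsed smear should make us ask whether the kinase was weakened as well.

It probably was. Etoposide present during sperm decondensation traps topoisomerase II on the chromatin. The nuclei remain small and bind less Cdc7, and caffeine does not correct that loss. His rescue shows that the checkpoint was necessary, but the slide claims that it was sufficient.

I recommend the following repeat.

1. Most importantly, give the sperm a head start of about 30 minutes at 23 °C. Look for decondensed, formed nuclei before adding etoposide or solvent. Adjust the wait for the batch, since replication follows shortly.
2. Include additions at 0 and 15 minutes too, and pair every condition with one containing 5 mM caffeine. Recover chromatin at 40, 60 and 90 minutes, always counting from the sperm.
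3. Record nuclear size and probe for topoisomerase II, Cdc7, Mcm4 and PP1. The latest addition should give normal nuclei, less trapped enzyme and more Cdc7. Use phosphorylated Chk1 to establish that it still triggers the checkpoint.
4. Cover the Mcm4 band with two equal boxes, one above the other. Percentage hyperphosphorylation is 100 × upper signal / total signal.
5. Score rescue for each readout. Recovery of the smear with persistently low Cdc7 means two effects, of which only the phosphorylation change depends on the checkpoint.

If late treatment activates the checkpoint and spares the smear, he should withdraw the word "enough". Laboratories have not all seen the same behaviour, and the link between poor assembly and Cdc7 loss is inferred, so he needs to check this in his own extract. Where Cdc7 is naturally limiting, the checkpoint alone might suffice.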